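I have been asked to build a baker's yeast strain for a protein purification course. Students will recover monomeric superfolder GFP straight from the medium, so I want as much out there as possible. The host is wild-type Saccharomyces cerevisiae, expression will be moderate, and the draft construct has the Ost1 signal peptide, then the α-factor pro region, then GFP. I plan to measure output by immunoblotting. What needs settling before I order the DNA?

The customary move is to pair a good signal peptide with a pro region that promotes ER export and expect the benefits to add up. For this GFP in this host, though, the pair secretes less than Ost1 by itself.

What would I be keeping the pro region for? Behind the α-factor signal peptide, it mainly helps GFP enter the ER, and without it most of the protein stays in the cytosol. Ost1 achieves entry unaided, probably by feeding the chain in during translation, before it can fold. Further along, the receptor Vps10 diverts some GFP to the vacuole, and it takes a bigger share from the hybrid. I would be paying for help I don't need.

Leader rankings vary between labs and proteins, so I want a check in our strain.

First, I will make three constructs with the same promoter: Ost1 joined directly to GFP, the draft hybrid, and the complete α-factor leader. I expect the first to at least equal the last.

Second, I will grow a few clones of each, matched for copy number, and blot both medium and cells for amount and size. An oversized band would make me suspect incomplete processing. That would favour the direct fusion too, as it needs neither Kex2 nor Ste13 cleavage. Mass spectrometry is only necessary if the course requires an exact N-terminus.

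Third, I will keep whichever releases the most correctly processed GFP. If that is still too little, I will image the cells. Vacuolar fluorescence would be my cue to remove Vps10 domain 1 with the vps10-104 allele, which gives about 2.5 times the secretion from a direct fusion. Unlike a full deletion, it leaves carboxypeptidase Y sorting largely intact.

I am ordering direct Ost1–GFP as the intended course construct, with the other two for comparison.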